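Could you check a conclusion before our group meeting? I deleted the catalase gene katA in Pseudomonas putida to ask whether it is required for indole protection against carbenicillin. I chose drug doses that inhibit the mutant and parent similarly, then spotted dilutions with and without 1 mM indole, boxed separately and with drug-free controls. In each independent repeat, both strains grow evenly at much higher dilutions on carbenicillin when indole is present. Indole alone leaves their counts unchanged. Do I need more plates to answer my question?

You can answer it with the plates you have. A single indole concentration causes trouble when a mutant appears unprotected, because the mutation may have moved the effective dose higher or lower. You would then need to vary indole as well as the antibiotic before calling the gene required. Your mutant is reproducibly protected at 1 mM, so there is no missing response to explain.

Go ahead with the ordinary comparison. For each strain and repeat, divide the viable count on carbenicillin by the count on the matching drug-free plate. Do this with and without indole, then subtract the log10 fraction without indole from the log10 fraction with it. Use the detection limit wherever spots are empty, and show the individual repeats on your slide.

Report that katA is not required for indole protection against carbenicillin under these conditions. Avoid saying that it has no influence at all, since a dispensable gene can still contribute. Testing further indole concentrations would not change your answer about requirement.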